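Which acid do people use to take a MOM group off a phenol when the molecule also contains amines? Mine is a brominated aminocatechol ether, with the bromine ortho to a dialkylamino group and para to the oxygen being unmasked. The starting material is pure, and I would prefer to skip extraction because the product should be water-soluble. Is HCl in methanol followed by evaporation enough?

Your bromine sits para to an emerging phenol and ortho to an amine, where acid can dislodge it. HCl may therefore give debrominated product and a stubborn chloro analogue. HBr probably avoids this by letting the ring rebrominate.

Slowly add 4 equivalents of acetyl bromide to a 0.1 M solution in dry methanol at −60 °C. Give it 30 minutes there and around 12 hours at ambient temperature. Once it is finished, strip the solvent to collect the hydrobromide. The evidence is slim, so screen a small run for both byproducts by LC-MS.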